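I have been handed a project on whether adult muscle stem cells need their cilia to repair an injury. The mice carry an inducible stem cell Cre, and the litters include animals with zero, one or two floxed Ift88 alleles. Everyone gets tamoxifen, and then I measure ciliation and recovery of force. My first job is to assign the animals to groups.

I am tempted to count mice with one floxed allele as controls, since that would fill the group quickly. However, deleting even one copy can reduce ciliation and regeneration, so those mice could drag the control mean down and shrink my knockout effect. I will compare Cre-positive flox/flox mice with Cre-positive +/+ littermates and treat Cre-positive flox/+ mice as a separate partial-loss group. The evidence on their deficit is thin, so I will estimate its relative size as (control − heterozygote)/(control − knockout). Even if a few mice show no significant deficit, I will not merge the groups.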